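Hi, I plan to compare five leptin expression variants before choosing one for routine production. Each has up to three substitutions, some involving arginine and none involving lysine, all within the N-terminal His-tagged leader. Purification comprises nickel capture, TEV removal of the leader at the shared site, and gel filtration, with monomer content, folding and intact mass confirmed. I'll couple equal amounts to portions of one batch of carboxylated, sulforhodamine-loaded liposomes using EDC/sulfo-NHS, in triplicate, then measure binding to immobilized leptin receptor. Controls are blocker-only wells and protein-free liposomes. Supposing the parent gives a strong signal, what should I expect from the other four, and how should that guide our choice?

Let's start with what lights up a well. We measure sulforhodamine in liposomes retained by the receptor, so the signal depends on dye loading, the amount and orientation of coupled leptin, and its ability to bind. EDC/sulfo-NHS attaches the protein through primary amines, meaning its lysines and N-terminus. Arginine is essentially unreactive under these conditions, although changing a protein's charge could affect how it approaches a carboxylated surface.

Now we follow the substitutions through purification. Every one lies in the leader, and TEV removes that leader at the same site in each construct. We are left with five preparations of the same sequence, with the same N-terminus, lysines and charge. Even the arginine changes are gone before the protein meets a liposome.

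Could a leader still leave a trace? It might reduce cleavage efficiency, but appreciable uncleaved or miscleaved protein should show in the intact mass, and gel filtration should remove the small released peptide. It might influence aggregation or folding during expression, but we are confirming both monomer content and folding. It could well change yield, but coupling equal amounts removes that from the assay. On the liposome side, one batch gives us common dye loading, and our two controls cover plate background and sticking of the liposomes themselves.

So if the parent gives a strong signal, we should expect the other four to match it within preparation and coupling scatter, with little risk of a real difference caused by the substitutions. We can run the comparison as planned to confirm that each construct delivers active leptin, but a slightly brighter well gives us no reason to prefer one. We should choose the variant that most reliably and conveniently gives the highest yield of cleaved, folded monomer.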